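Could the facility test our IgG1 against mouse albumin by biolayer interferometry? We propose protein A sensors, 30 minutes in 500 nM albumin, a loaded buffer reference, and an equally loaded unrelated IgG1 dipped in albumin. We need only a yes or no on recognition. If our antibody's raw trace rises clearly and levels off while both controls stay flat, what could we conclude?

Nonspecific sticking is the usual objection, but a flat trace from the unrelated antibody would answer it.

You are also measuring on a layer that could come loose, and lost coating can distort a readout. In digestion assays, for example, cancer cells can tear fluorescent gelatin off glass, leaving gaps that get scored as digested. Your loose layer would be the IgG1: some antibodies leave protein A faster after binding antigen, which a buffer reference misses, so the plateau comes early and low.

To mislead you, though, that loss would have to imitate your result or alter a number you need. Shedding lowers the signal and cannot create a specific rise, and you want neither an affinity nor a plateau height. We can run it as proposed, with ordinary referencing, and that result would show that your antibody recognises mouse albumin.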